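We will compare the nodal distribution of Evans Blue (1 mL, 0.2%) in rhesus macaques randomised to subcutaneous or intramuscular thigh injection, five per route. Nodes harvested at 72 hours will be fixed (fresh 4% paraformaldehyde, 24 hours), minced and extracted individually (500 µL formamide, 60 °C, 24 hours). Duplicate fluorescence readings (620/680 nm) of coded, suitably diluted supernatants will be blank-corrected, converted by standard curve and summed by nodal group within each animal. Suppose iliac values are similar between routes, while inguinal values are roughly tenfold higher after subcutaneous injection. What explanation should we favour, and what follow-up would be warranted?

Evans Blue binds tissue albumin and follows the lymph, so I start with anatomy. Thigh skin and subcutis drain mainly to superficial inguinal nodes and onward to iliac nodes, while muscle drains through deep vessels that can largely bypass the superficial group.

Could fixation distort the comparison? Some dye may leach out or remain trapped in cross-linked tissue, but recovery would have to differ tenfold by route, and only in inguinal nodes. With identical processing, I find that implausible. Could quenching flatten a real iliac difference? It could in concentrated extracts, but dilution into the standard curve's working range deals with that.

I also wonder about timing. At 72 hours I am seeing retained dye, so faster clearance from muscle could contribute. However, a general clearance difference should lower the iliac values too.

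I would favour route-dependent lymphatic drainage, with both routes reaching iliac nodes and subcutaneous injection additionally loading the inguinal nodes. I would follow up with early lymphatic imaging to confirm the paths. If the aim is vaccination, I would then track labelled antigen in its intended adjuvant and measure responses in both nodal groups, since dye delivery alone does not establish better immunity.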